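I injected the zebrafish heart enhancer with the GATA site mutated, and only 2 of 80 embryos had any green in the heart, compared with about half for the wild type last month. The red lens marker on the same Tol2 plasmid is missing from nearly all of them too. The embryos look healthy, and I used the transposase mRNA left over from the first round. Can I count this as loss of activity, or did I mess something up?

You can't count it as loss of activity yet. The lens marker shouldn't depend on your GATA site, so its absence says that most embryos never got or integrated enough plasmid. My best bet is that the leftover transposase mRNA has degraded, which would give you healthy embryos with very little expression.

Run a little on a denaturing gel, looking for a sharp band at roughly 2 kb. Smearing would confirm degradation, but I'd make or borrow a fresh batch regardless. Keep it in single-use aliquots at minus 80°C and mix it with the DNA on ice that morning.

The next suspect is the mutant DNA prep, which may be too dilute or carry RNase from the miniprep kit that destroys the mRNA in the mix. Clean it by phenol-chloroform extraction and ethanol precipitation, then requantify. Delivery could also be at fault, so calibrate the drop, add phenol red, and inject about 1 nl into the cell at the one-cell stage, with roughly 25 pg each of plasmid and mRNA.

The quickest way to separate these is to inject wild type and mutant with fresh mRNA into the same clutch, plus a group of wild type with the old mRNA. If only the old mRNA group fails, that was the problem. If only the mutant lacks red lenses, reprep it and sequence the whole plasmid, checking the Tol2 arms and marker cassette. If everything fails, look at your injections and imaging, and make sure you're scoring late enough for the lens marker, usually 2 to 3 days.

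For the real comparison, score heart GFP blind among embryos with red lenses, aiming for at least 50 per construct across three injection days. Good lenses with dark hearts, beside a working wild type, would support a requirement for the site. If the drop is only partial, mosaicism can make it hard to judge, and several independent stable lines per construct would settle it.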